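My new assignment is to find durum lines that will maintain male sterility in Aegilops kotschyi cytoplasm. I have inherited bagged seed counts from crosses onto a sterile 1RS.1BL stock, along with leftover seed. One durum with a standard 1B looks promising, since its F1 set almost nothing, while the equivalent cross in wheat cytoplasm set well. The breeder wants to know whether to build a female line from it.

I cannot call this a maintainer yet. Its 1BS could hold a good Rf(multi), since F1 sterility can give way to normal restoration at unchanged dosage, however fertile the control was. That would spoil our female.

I'll cross the F1, as seed parent, to the established 1RS.1BL maintainer and bag the progeny typed as 1B + 1RS.1BL. If they reach my single-dose check, near 2 seeds per spikelet, this durum carries a restorer. Precedent is scant and may not extend to durum. If sterility holds, I'll confirm it with more backcrosses and another tester.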